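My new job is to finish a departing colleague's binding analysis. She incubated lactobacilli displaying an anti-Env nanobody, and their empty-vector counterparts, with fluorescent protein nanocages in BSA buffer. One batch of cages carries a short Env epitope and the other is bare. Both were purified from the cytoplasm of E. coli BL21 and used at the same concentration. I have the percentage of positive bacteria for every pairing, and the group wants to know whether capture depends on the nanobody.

Can I trust the bare cages as a negative control? I would hesitate with Env-deleted particles from mammalian cells, whose glycoproteins probably bind bacterial lectins and inflate background. That is when methyl-α-D-mannopyranoside helps. But proteins from BL21 cytoplasm are not glycosylated, and these cages have no envelope, so that route is absent and I need no sugar. I will proceed normally, subtracting empty-vector from display signal for the epitope-bearing cages, reading the bare cages as ordinary background, and reporting all four percentages.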